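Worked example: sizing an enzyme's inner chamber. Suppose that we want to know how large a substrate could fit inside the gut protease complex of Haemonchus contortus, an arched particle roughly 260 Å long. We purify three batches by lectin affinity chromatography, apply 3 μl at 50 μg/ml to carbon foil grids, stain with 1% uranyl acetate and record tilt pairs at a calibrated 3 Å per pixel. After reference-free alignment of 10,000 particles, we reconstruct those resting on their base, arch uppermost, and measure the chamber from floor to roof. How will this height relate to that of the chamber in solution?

Consider what the complex goes through. In the drop, its chamber is full of water and its arch bears no load. Within seconds it sticks to the carbon by its base, and uranyl acetate, at about pH 4, then stabilises it to some extent. After blotting, the film thins over a minute or so, and the receding meniscus presses on the arch while the stain inside shrinks. The carbon holds the footprint in place, so the particle yields mainly downwards, and a roof over a cavity is especially vulnerable.

You have selected particles whose floor-to-roof axis lies along this compression. Height losses of roughly 20 to 50% are plausible, and even 20% could change which substrates appear to fit. All three batches will flatten similarly, so averaging gives a reproducible map of the flattened state. The missing cone in tilt-pair data blurs and elongates features along the same axis, but it cannot be trusted to compensate, since thickening the floor and roof can narrow the gap further.

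The measured chamber will most likely be substantially lower than it is in solution, even if the 260 Å length looks right. Treat the height as a probable underestimate, and use cryo-EM of unstained, vitrified particles in varied orientations to set a substrate size limit.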